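What if the negative control is not negative?

Immunologists put equal attractant inside and outside a collagen droplet to give cells no direction to follow. Cells can drift outward anyway, possibly because collagen binds attractant and leaves a gradient. Subtracting that drift understates migration towards a real source.

Pharmacologists pair the kinase inhibitor IPA-3 with an "inactive" relative, PIR3.5. In some leukaemia lines the relative kills more cells, for unknown reasons, leaving no killing to credit to inhibition. In each case, the reference has already moved in the expected direction.

**Exercise.**

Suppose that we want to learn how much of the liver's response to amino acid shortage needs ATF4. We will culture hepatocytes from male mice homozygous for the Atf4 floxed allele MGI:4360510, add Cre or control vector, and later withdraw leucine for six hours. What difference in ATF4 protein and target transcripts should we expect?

**Solution.** Even the undeleted cells have an altered gene. When preparing a control reproduces the treatment, little remains for the treatment to change. The loxP cassette is our counterpart of the uniform attractant and the inactive compound, though only specific knowledge tells us its strength: it disrupts the first splice donor, making this allele null without Cre.

Expect blank ATF4 lanes and similar transcripts in both groups, falsely suggesting an ATF4-independent response. For liver this is probable rather than proven, since the protein evidence comes from sensory ganglia.

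Before starting, sequence across both insertions. Treat Cre-free homozygous and wild-type littermate hepatocytes with thapsigargin to induce ATF4, and divide the normalised homozygote signal by the wild-type signal. A ratio near zero confirms a null, so make wild-type cells the experiment's reference.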